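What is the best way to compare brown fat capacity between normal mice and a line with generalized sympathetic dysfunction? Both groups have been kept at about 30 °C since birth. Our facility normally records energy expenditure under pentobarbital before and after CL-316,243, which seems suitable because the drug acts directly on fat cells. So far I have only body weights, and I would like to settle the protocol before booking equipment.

Make your main measurement in conscious mice. Direct stimulation of fat still requires increased oxygen delivery, and pentobarbital suppresses circulation and breathing. Mice lacking sympathetic support probably compensate poorly, so they can show a large deficit despite normal brown fat. Anesthetizing both groups equally does not solve this. The evidence is narrow and the explanation is inferred, which makes a tissue check important.

Give each mouse 90 minutes alone in a metabolic cage at 33 °C. Inject saline to reveal its handling response, allow a standard recovery period, then administer CL (1 mg/kg subcutaneously). Calculate mean expenditure over approximately 40–180 minutes, clear of injection spikes, minus the settled baseline. Model this increase with `genotype * sex + body mass` and inspect activity. Compare within sexes, since a deficit may persist in only one.

Next, take circulation out of the test by measuring oxygen consumption in collagenase-digested brown fat, first unstimulated and then with sequential CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM). Normal respiration, depot mass, UCP1, and respiratory chain proteins suggest that any whole-animal shortfall originates elsewhere.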